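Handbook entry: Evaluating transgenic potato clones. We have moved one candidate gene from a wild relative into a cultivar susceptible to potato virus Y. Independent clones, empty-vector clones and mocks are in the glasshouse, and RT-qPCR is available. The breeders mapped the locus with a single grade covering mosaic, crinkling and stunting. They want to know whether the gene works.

1. Replace the breeders' grade with one score per symptom, never summed or reduced to the worst. A lone gene may cut virus tenfold and clear one symptom while another persists and dominates the grade.
2. Check the mapping records. If resistant homozygotes were sicker than the wild parent, expect incomplete protection.
3. Rate about ten plants per clone from 1 (absent) to 5 (severe throughout), blind and beside their own mocks, so growth habit is not mistaken for disease. Use several dates, because differences can fade.
4. Test each symptom against empty-vector plants by Mann–Whitney, correcting for multiple comparisons. These controls show what the gene adds, whereas the wild parent may have other defences.
5. Measure viral RNA in young leaves and divide control load by clone load, because milder symptoms with unchanged load suggest tolerance.
6. Accept resistance when independent clones reproducibly reduce virus and at least one symptom. Report persistent symptoms as incomplete protection.
7. Name the responsive symptom before repeating. Evidence for this split comes from one other system, so check which symptom tracks load in potato.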